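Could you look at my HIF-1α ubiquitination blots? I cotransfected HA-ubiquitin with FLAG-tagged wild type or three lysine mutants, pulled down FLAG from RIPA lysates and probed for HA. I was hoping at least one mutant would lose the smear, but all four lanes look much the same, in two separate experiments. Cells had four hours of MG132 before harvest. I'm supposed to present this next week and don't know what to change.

Going by your description, I'd first repeat the pulldown under denaturing conditions. RIPA can leave ubiquitinated partners attached to HIF-1α, so the smear may not all be your protein. Lyse in 1% SDS with 20 mM N-ethylmaleimide, boil for 10 minutes, sonicate, and dilute tenfold into Triton buffer before the FLAG pulldown. Include HA-ubiquitin without FLAG-HIF-1α to reveal bead background, and reprobe for FLAG to compare recovery.

If the smears still match, lysine redundancy is likely, and is quite expected here. K532, K538 and K547 are the reported VHL-dependent sites, and single substitutions can do little, so test the triple mutant if you haven't. Add P402A/P564A, which escapes VHL, or treat wild type with 1 mM DMOG if you lack that construct. If this control keeps its smear, you're mostly seeing VHL-independent ubiquitination, which overexpression and MG132 can exaggerate. Use about a quarter as much HIF-1α plasmid and one to two hours of MG132.

For next week, prioritize that denaturing pulldown with your existing constructs, plus a cycloheximide chase without MG132 at 0, 10, 20, 40 and 60 minutes, since a mutant can be stabilized yet still smear. If neither is ready, present what you have as no detectable loss of associated ubiquitin in two experiments, with these tests as the next step.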